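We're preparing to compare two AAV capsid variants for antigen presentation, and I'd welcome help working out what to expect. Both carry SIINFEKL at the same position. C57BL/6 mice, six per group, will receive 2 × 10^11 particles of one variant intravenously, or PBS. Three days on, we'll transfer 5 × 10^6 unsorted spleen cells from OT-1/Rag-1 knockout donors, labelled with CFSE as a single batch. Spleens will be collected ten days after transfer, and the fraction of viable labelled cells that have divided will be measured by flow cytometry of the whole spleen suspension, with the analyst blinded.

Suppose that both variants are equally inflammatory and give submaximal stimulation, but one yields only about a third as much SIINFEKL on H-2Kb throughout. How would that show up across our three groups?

Let's start with what carries the dye. We are transferring unsorted spleen, so could other dividing cells swamp the response? These donors lack Rag-1, so they have no mature B cells and essentially no conventional CD4 T cells, and their T cells are OT-1. Labelled NK and myeloid cells may add background, but with one batch and equal inflammation, that should be similar for both variants. Host cells are unlabelled, and the recipients have full lymphoid compartments, so homeostatic division should be small.

Next we consider the ten days. Cells dividing more than roughly seven or eight times merge with the unlabelled host population, which could shrink the difference. To erase or reverse it, most responders to the stronger variant would have to leave the gate. With submaximal stimulation, we would more likely retain an undivided peak and visible intermediate generations.

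We should therefore see the highest divided fraction with the better-presented variant, a lower fraction with the variant giving a third as much peptide, and the lowest with PBS. The gap need not be threefold, because T cell recruitment is nonlinear and each responder contributes several daughters. If the weaker variant is near the activation threshold, it may sit only slightly above PBS.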